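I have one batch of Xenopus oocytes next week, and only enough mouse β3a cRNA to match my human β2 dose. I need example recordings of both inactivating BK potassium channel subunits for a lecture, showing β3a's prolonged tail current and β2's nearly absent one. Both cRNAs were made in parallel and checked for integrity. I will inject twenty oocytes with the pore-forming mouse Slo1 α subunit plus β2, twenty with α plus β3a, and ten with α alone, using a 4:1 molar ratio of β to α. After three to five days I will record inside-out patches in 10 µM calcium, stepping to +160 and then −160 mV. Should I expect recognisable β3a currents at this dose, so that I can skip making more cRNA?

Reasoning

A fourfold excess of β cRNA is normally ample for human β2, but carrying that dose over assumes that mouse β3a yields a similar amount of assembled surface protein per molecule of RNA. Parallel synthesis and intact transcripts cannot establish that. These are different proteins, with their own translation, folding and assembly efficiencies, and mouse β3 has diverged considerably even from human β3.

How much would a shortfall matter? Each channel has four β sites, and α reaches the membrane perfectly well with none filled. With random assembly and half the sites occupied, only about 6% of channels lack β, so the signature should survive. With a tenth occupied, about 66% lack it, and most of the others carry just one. But I picked that tenth arbitrarily, so I should ask whether your design gives any reason to expect it. The transcript is intact, it outnumbers α fourfold, and mouse β3a is paired with mouse Slo1. Above all, the two β subunits never enter the same oocyte. However well β2 assembles, it cannot take a single site from β3a, and their efficiencies need not match.

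You also need only a recognisable example. Channels lacking β shut almost immediately at −160 mV, so a slow tail would stand out even with incomplete occupancy. RNA ratios cannot prove how much protein appears, but the experimental evidence for mouse β3a, though limited, is reassuring, since low doses ordinarily suffice when it has no competitor. Three to five days is a normal expression period, and your calcium and voltage steps should bring out both phenotypes.

You can skip the extra synthesis and keep all three groups as designed. I expect, with good confidence, rapidly inactivating β3a currents whose long tails are easy to tell from those of β2.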